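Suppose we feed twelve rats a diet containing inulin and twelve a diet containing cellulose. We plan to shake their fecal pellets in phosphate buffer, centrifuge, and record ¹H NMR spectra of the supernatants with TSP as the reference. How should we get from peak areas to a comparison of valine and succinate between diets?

An integral collects everything in its window. Unfiltered rat fecal water carries a broad background, probably macromolecular, so:

Measured area = metabolite area + mean background height × window width.

The last term varies between samples, so it need not cancel between diets, and weak peaks suffer most. Remove it physically. Wash a 3 kDa filter ten times, then spin 350 μL through at 14,000 × g for 30 minutes at 4 °C. Filters may retain metabolites, so absolute values require spiking beforehand to measure recovery. Reserve baseline subtraction, checked against filtered aliquots, as a fallback, and compare the diets using filtrates.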